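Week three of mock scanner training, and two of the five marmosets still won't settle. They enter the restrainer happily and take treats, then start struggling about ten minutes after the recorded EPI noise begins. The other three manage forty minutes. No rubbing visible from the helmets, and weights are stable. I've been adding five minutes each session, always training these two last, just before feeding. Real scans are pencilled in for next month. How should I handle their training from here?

Stop adding time for those two and drop back to about five minutes, ending while they're calm so that struggling doesn't become their way out. Train them earlier, after a small meal, since hunger or anticipating feeding may be contributing.

Try one session without noise, stopping at the first restlessness. If they pass ten minutes comfortably, check their ear protection and reintroduce the sound quietly. Otherwise, check posture, helmet pressure and warmth. Reward stillness every minute or so, adding one or two minutes only after two calm sessions.

If there's no progress in two weeks, or they start refusing treats or entry, involve your vet or behaviour specialist. Book the other three first and let these two slip. Some marmosets never take to awake scanning.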